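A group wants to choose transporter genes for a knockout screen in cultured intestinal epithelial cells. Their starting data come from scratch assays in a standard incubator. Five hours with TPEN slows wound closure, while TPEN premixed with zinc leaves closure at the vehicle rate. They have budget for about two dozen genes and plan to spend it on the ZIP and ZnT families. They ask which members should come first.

The gene list depends on which metal was lost, so derive what each treatment removes.

TPEN's log stability constants are 15.6 for Zn(II), 16.8 for Cu(I) and 20.6 for Cu(II). Oxygen converts TPEN-bound Cu(I) to Cu(II), pulling even tightly held copper onto the chelator. This is established in buffer and should be assumed in incubators. Free TPEN can therefore remove both metals.

Premixed zinc dissociates slowly and blocks copper capture, so loaded TPEN removes neither. Both explanations thus predict the observed rescue.

Separating them requires removing copper alone. After a viability pilot, run vehicle, TPEN, the membrane-permeant Cu(I)-selective chelator PSP-2, and PSP-2 preloaded with equimolar Cu(I) together. Confirm which metals fell by inductively coupled plasma mass spectrometry.

If PSP-2 slows closure and copper loading abolishes that effect, include copper-handling genes such as SLC31A1 and ATP7A. If only TPEN works despite confirmed copper depletion by PSP-2, zinc transporters become reasonable targets, although manganese and iron remain candidates. If loaded chelators still act, investigate effects unrelated to metal removal before ordering guides.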